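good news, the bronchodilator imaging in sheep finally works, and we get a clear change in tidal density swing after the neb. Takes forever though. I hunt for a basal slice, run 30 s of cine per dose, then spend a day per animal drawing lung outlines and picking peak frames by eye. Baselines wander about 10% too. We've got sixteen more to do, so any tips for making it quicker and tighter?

Automate the outlining first, since that's where your day goes. Threshold at about -300 HU, fill holes and close the mask, then check that it keeps any dense dependent lung. Validate it against the animals you've already drawn.

Plot mean lung density against time and let a script find the peaks and troughs, averaging over all complete breaths. Fitting a sinusoid at the ventilator frequency is steadier if the trace is noisy and roughly sinusoidal.

The wandering baseline probably reflects lung volume history or slice position. Give a standard recruitment breath, say 30 cmH2O for 10 seconds, at a fixed time before each run, and keep ventilation and post-neb timing constant. Choose the slice a set distance from the carina, and record two baselines so you know each animal's repeatability.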